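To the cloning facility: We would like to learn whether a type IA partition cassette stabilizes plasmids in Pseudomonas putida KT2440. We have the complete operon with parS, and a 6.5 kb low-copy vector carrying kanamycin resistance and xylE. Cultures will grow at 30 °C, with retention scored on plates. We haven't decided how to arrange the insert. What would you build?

Thank you for the details. The main design constraint is that so small a vector has nowhere remote to put an insert with long-range effects. Some proteins enter DNA at a single site and then occupy kilobases on either side, turning down genes as they go. If those genes maintain the vector, a useful insert can seem worthless.

Your cassette's ParB belongs to this class. Should it interfere with replication, resistance or xylE expression, you would underestimate stabilization and might decide that the cassette doesn't function in Pseudomonas. Such false negatives can occur in E. coli, probably through spreading. In your host this is a suspicion, which the controls below should test.

We would assemble, in order, a symmetric high-affinity lac operator, a cloning site, the operon with its promoter and accessory genes, parS, another cloning site and a second operator. The origin, replication genes, marker and reporter would remain outside. The backbone would also carry lacIq, since the intended obstacle is bound LacI, and operators without a generous supply of it are insufficient. Please keep lac inducers out of all media.

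We would send four plasmids, empty and cassette-bearing, each with and without lacIq. First confirm that the empty ones are lost quickly in KT2440. Then follow three independent cultures of each at 0, 20 and 40 generations, with qPCR for copy number. A benefit seen only in the lacIq pair would point to spreading having hidden partition activity.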